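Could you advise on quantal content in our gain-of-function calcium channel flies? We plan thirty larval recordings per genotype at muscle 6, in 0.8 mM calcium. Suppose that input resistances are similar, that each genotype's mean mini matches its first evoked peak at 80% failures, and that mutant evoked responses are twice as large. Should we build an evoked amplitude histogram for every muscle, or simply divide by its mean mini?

Dividing by a mini treats one event as one unit, and hidden grouping would make that count too low. Clustering of neural responses similarly undercounts encoded variables, probably partly through mergers. In some hyperexcitable flies, minis do stay inflated, probably by multivesicular release, even after tetrodotoxin or calcium removal stops giant events.

But that error requires the average mini to exceed one quantum. The first evoked peak, with calcium lowered for each genotype until most stimuli fail, is the measure of one quantum, and on your supposition the minis equal it. Take the simpler route. Record minis and evoked responses at 0.8 mM, apply the usual correction for nonlinear summation, and divide by each muscle's mean mini.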